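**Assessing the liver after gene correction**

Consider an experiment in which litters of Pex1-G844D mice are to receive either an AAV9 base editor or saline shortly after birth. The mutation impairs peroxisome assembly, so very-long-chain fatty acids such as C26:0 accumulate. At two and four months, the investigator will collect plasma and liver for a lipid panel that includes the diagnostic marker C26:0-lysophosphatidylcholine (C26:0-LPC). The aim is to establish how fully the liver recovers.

It is natural to expect all lipids containing C26:0 to decline once peroxisomes work again. They do not. By four months, total liver C26:0 is nearly normal, as are fat staining and gene expression, but C26:0-LPC is undiminished in plasma and in the liver itself. The choice of analyte therefore decides whether the same animal appears rescued or untreated.

The assays measure different things. Total C26:0 pools the free fatty acid with its esterified forms, whereas the LPC assay follows a single form, which need not track the pool. The biological reason for its persistence has yet to be identified.

A sound assessment has five steps.

1. **Establish the reference levels.** At each age, sample saline-treated mutants and wild types fed the same diet as the edited mice.
2. **Quantify correction.** Sequence liver DNA, expecting about half of the alleles to be corrected eventually.
3. **Examine the tissue.** Compare fat staining across the three groups.
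4. **Measure the lipids that respond.** Give most weight to total liver C26:0 and phytanic acid. Pristanic acid and liver C27 bile acid intermediates also normalize. Plasma total C26:0 decreases too little to replace the tissue value.
5. **Measure C26:0-LPC in the same animals.** Present it separately, since averaging it into a combined score would understate recovery.

The pattern is established to about four months in neonatally edited mice of this strain. It does not show that the elevation is lasting, benign or shared by patients, and the responsive measures have not been ranked as predictors of long-term health. With another model or therapy, run the same comparison before adopting C26:0-LPC as a response marker.

When no readout recovers, investigate delivery, editing and timing. When editing, histology and responsive lipids agree on recovery, conclude that the liver is rescued and leave the dose unchanged.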